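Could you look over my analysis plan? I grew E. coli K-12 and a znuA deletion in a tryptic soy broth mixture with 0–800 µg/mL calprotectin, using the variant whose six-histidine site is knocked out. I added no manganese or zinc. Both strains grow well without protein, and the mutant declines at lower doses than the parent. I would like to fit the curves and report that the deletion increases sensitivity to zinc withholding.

A hasty verdict would wrongly blame manganese starvation for part of this inhibition and send you back to repeat the plates. That concern applies when intact calprotectin strips both manganese and zinc from the medium. The parent then suffers along with the mutant, and the main series needs about 25 µM manganese without added zinc to expose the difference. Reports on that remedy are mixed, so pilot it if you ever change proteins.

Your variant, however, lacks the site that binds manganese tightly. Its remaining site captures zinc and leaves the broth's manganese available, so proceed as you intended.

Look through the raw curves and choose one time point for both strains. Express growth as a fraction of each strain's own protein-free control, fit the dose responses, and compare IC50 values across biological replicates wherever the fits converge. If the parent never falls to half, report its IC50 as above your highest dose. Finally, verify that zinc restores growth and that returning znuA restores tolerance. With those controls, your interpretation stands.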